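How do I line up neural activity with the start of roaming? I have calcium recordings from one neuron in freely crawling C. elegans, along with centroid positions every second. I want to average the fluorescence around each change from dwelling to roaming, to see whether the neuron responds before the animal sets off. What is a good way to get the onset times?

**Best answer:** Your onsets come from second-by-second movement, which contains outliers even after taking logs. A Gaussian hidden Markov model can turn each into a false onset, diluting your average. Use Student's t emissions on asinh(value/noise) of speed and acceleration: density ∝ (1+q/5)^(−3.5), where q is squared Mahalanobis distance using 0.6 times the covariance. While fitting, share that covariance across states and fix switching near 1/86,400 per frame, so one frame cannot force a switch. Replace turning angle with a reversal flag. Check that your average survives other switching penalties.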